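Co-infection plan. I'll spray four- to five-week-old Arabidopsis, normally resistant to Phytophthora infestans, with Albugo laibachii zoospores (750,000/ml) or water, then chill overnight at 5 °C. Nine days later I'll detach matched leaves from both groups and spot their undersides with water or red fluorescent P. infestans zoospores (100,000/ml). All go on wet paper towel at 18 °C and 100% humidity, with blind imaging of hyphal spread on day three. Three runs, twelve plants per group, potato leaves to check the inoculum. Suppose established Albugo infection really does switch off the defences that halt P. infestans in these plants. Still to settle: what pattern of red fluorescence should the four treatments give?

Let's draw a two-by-two grid, with Albugo or water first and P. infestans or water second. Only P. infestans carries the red label. On resistant Arabidopsis, its spores can encyst, germinate and attempt penetration before being stopped, so we must distinguish fluorescence at the droplet from hyphae spreading through tissue. Nine days is enough for Albugo to establish, and three more at 18 °C in saturated air should allow visible P. infestans growth.

We might worry that cutting the leaves weakens their defences. Detachment does alter hormone signalling and eventually brings senescence, but it would have to dismantle a strong, layered nonhost resistance within three days, which is unlikely in healthy, hydrated leaves. The water-pretreated leaves are also cut, chilled and incubated identically, so any such breakdown would show there. Detachment could modify how much growth Albugo permits, but we have already supposed that Albugo switches off the relevant defences, so it isn't needed to explain the contrast.

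We should also ask whether something else could look red. Chlorophyll emits in the far red, and pustules or dead cells can autofluoresce. To mislead us, these would have to resemble bright, branching hyphae. A suitable emission band excludes most chlorophyll signal, and the leaves given Albugo and then water show us the remaining background directly.

So we expect spreading red fluorescence only in the leaves given Albugo followed by P. infestans, with hyphal networks extending from the spots through Albugo-colonised tissue, and possibly some sporangia. Water followed by P. infestans should show red cysts and short germ tubes confined to the spots, perhaps with local cell death, but no colonisation. Albugo followed by water should show white blisters without red hyphae, and water followed by water should show only background. The potato leaves should be well colonised, confirming the inoculum.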